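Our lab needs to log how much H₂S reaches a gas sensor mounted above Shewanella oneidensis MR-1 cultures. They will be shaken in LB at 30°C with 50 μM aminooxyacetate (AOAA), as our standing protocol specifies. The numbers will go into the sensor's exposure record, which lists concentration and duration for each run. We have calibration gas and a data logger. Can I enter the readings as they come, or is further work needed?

Calibrate the sensor over a range that covers the treated cultures, then use its readings directly. Leave some headroom, because 50 μM AOAA raises H₂S release from MR-1 in aerobic LB at 30°C.

That rise causes trouble when someone uses AOAA to attribute H₂S to cystathionine β-synthase on the strength of sequence homology. The gas above a culture reflects production minus consumption and other losses, so it cannot identify an enzyme. For that kind of question, you would follow up with deletion and complemented strains, beginning with the cysteine synthase gene cysK, whose loss also raises H₂S.

Your record asks only how much gas reaches the sensor. Net release is exactly what determines that, and you aren't assigning it to any enzyme. You need no mutants, and dividing by cell density would obscure the actual exposure.

Zero the sensor in clean air, check it against your calibration gas, and mount it in its normal position. Log concentration against time, confirm that the trace stays on scale, and enter the values as measured.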